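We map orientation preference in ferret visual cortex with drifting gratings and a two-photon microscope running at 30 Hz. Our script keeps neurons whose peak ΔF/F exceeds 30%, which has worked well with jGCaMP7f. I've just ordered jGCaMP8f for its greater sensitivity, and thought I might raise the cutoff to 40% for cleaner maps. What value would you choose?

Drop the cutoff, because your peaks may well shrink. In mouse cortex, 30 Hz grating responses with jGCaMP8f are only about 0.4 times those with jGCaMP7f, notwithstanding its advantage for single spikes. One reason is that its transients can crest between frames. Even 30% could therefore discard well-tuned neurons.

Keep cells with a stimulus-evoked increase by one-way ANOVA at P < 0.01. The mouse ratio may not hold in ferrets, so measure both indicators with your own gratings and frame rate, then multiply any old amplitude benchmark by new divided by old.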